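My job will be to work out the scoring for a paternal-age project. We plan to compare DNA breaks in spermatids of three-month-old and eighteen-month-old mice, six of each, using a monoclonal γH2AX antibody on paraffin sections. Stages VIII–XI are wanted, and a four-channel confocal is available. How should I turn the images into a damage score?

I need a boundary around something that has a tightly attached neighbour. Light spreads across such boundaries, so an antibody sticking next door would be counted too. Here that neighbour is the acrosome. If it stains, I would overestimate breaks, and might mistake a change in its shape for an effect of age on DNA.

Anti-γH2AX may indeed cross-react with acrosomes, though the evidence is slight and varies between labs. No-primary and sex-body controls can't expose this, so I must look directly.

I'll add peanut agglutinin at about 5 µg/mL and survey normal testis in planes about 0.3 µm apart. Only at stages where γH2AX tracks the lectin will I subtract the acrosome, dilated for measured blur, from the DAPI mask. I'll count foci in round spermatids and measure mean background-subtracted intensity in elongating ones, matching steps between ages because elongation brings genuine γH2AX of its own.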